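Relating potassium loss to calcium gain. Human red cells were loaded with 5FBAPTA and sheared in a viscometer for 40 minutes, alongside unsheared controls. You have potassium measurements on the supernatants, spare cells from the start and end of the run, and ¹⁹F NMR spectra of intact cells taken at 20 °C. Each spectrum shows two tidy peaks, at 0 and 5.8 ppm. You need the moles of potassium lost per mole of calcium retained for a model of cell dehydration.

Likely fault: A ratio based on those two peaks will probably be too high, because its denominator leaves out calcium.

Cause: Roughly a third of the chelated calcium can sit in a complex that appears to be attached to protein, probably hemoglobin. Its resonance, near 7.3 ppm, is so wide at 20 °C that it passes for baseline.

Remedy: Redetermine the calcium gain before calculating the ratio.

1. Use the spare cells if they were treated with carbon monoxide to make hemoglobin diamagnetic. Otherwise, treat fresh cells, load about 4 mmol of chelator ester per liter of cells for 100 minutes at 37 °C, and repeat the run with controls.
2. Wash in calcium-free saline. This removes leaked chelator, which interferes near 5.5 ppm, and outside calcium, which would bind once the cells break.
3. Freeze and thaw to lyse the cells and improve the signal.
4. Acquire fully relaxed spectra at 37 °C, whatever the shearing temperature was.
5. Fit the areas at 0 ppm (F), 5.8 ppm (B) and 7–7.5 ppm (P). Do not let baseline correction erase P.
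6. Spike with a known amount of the chelator's potassium salt to find C, total chelator per liter of cells.
7. Calculate chelated calcium as C × (B + P)/(F + B + P). Subtract the starting value, and divide by 40 minutes if you need a flux.
8. Divide the potassium loss in excess of controls by the calcium gain in excess of controls, using matching units.

Verification: The three areas should account for the chelator loaded, and a calcium ionophore should enlarge P. The assignment is indirect and the one-third share is poorly established, so measure P in every sample. If you cannot remeasure, label the cold bound fractions as probable lower bounds and the ratio as provisional. Calcium already pumped out is never included.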